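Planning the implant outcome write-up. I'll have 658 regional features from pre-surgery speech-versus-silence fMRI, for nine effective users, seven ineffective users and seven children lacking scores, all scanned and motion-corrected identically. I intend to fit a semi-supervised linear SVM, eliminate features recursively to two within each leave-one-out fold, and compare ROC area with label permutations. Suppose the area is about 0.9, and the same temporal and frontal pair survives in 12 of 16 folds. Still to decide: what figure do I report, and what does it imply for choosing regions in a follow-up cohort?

Let's first ask whether almost any two features would do as well. With nine versus seven children, an uninformative feature has an ROC area of 0.5 with a standard deviation of roughly 0.15. Searching 658 will turn up impressive fits, but our selection happens inside each fold, so chance winners should usually fail on the held-out child. Permuting the whole pipeline accounts for that search.

Could many pairs instead share one real signal? If they were all interchangeable, we would expect the winners to change often, yet one pair survives 12 times. The folds overlap heavily, so these aren't independent replications, and correlated neighbours may substitute. Still, wholly arbitrary selection looks unlikely, and running random pairs through the same folds would cheaply check it.

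We report the cross-validated area of about 0.9, its permutation p-value and a wide interval, roughly 0.7 to 1.0. It rests on 16 scored children, since the other seven only help training. We give the 12 of 16 separately as selection stability, without substituting a score from refitting that pair. Provided the permutation test supports it, we prespecify the temporal and frontal pair as the leading candidates and test a frozen model in the follow-up cohort.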